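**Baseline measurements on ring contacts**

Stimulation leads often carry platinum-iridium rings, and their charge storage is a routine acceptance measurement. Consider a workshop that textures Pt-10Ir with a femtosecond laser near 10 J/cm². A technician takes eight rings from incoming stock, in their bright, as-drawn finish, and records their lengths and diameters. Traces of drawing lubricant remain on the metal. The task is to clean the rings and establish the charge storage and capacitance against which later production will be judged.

Choose the cleaning method by the state of the surface on the day it is cleaned. After texturing at this fluence, the alloy carries delicate pillars, and a single minute of ethanol sonication can detach portions measuring up to 5–10 µm. The electrode then stores less charge while appearing well structured. A CO₂-snow jet is preferred at that stage because it removes less of the texture.

These rings, however, are as drawn. They have never been under the laser and have no such features, so ordinary ultrasonic cleaning is correct.

Sonicate them in fresh ethanol until the lubricant is gone, and rinse with deionized water. Mask the bore and ends, leaving an exposed area A = π × diameter × length. In phosphate-buffered saline, sweep from −0.6 to 0.8 V against Ag/AgCl at 50 mV/s until the response is repeatable. Charge storage capacity is (∫|I|dt)/A for one complete cycle. Obtain capacitance by fitting the impedance spectrum to a Randles circuit, and divide by A. These values serve as the baseline without correction.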